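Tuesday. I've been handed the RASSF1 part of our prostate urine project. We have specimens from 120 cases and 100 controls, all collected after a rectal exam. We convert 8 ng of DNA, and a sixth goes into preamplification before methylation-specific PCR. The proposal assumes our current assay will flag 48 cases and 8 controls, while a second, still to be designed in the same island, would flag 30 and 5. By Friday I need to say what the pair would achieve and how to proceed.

My first instinct is that the weaker assay will just find some of the same 48 men. But what is actually in the tube? A sixth of 8 ng is about 400 copies of each target before conversion losses, and few come from tumor. Fragmentation puts distant regions on different pieces, and bisulfite makes the strands separate templates. Each assay therefore gets its own small draw. The exam won't eliminate empty draws, and preamplification can't rescue them.

So I should start from independence. U = a + b − ab/N gives 48 + 30 − 1,440/120 = 66 cases.

Men who shed more tumor DNA will tend to be positive twice, which calls for a modest discount. With M as the larger count and k = 0.7, M + k(U − M) gives 48 + 0.7 × 18, or about 61. That is Friday's main message: roughly 13 more cases than my instinct allowed.

The controls need the same treatment. U is 8 + 5 − 40/100 = 12.6, which discounts to about 11. Specificity would slip from 92% to about 89%.

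I'll keep the new amplicon short and place it in another part of the island, on the opposite strand if practical. Every sample gets both assays, and either one amplifying makes it positive. I'll carry forward the stronger signal, with RASSF1 counted once in the panel.

The evidence behind 0.7 is slim, and our pair could be anywhere from mostly redundant to independent. I need a pilot in real urine, since cell line DNA won't be fragmented the same way. The combined count C will give me k = (C − M)/(U − M), using the pilot's own counts throughout, and I'll bootstrap patients for an interval. If the added cases justify the false positives, I'll keep the assay and recheck the panel threshold against our target specificity.

Patchy methylation, strand effects or assay error could also produce a gain. I'll repeat the original assay on fresh aliquots, and if that adds as many cases, sampling is the likely explanation.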